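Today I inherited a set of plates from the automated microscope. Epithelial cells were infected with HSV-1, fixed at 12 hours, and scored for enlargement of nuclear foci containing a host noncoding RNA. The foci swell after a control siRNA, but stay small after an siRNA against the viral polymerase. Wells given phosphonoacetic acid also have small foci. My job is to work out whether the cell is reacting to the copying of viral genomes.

Knockdown and drug feel like independent evidence, yet both deprive the virus of templates and cut its total RNA, perhaps tenfold or more. Foci that simply respond to heavy viral expression could give these same images. Here is my plan.

First, I'll repeat the plate with mock, wild type, both treatments, a polymerase-null strain and an ICP4 mutant from our collection. That last well matters most, since the virus stalls before replication while pouring out immediate-early transcripts. A strain with no immediate-early expression will tell me whether entry suffices, and ICP0, ICP22 and ICP27 mutants will test those regulators.

Second, I'll pair every imaging condition with wells for genome qPCR and for immediate-early, early and late expression.

Third, I'll sequence RNA from matching wells, treated ones included, because staining a viral antigen won't measure total expression. Spike-ins go into equal masses of total RNA before ribosomal depletion, and rRNA must be stable. I'll compute (viral reads / spike-in reads) × 1,000,000. These strains shut off the host unequally, which distorts any fraction of the library.

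Fourth, I'll chart what each infection completes. A single nonreplicating strain with swollen foci rules out a strict requirement, once I confirm it by genome qPCR and a second assay of the foci. If all are negative, dependence is plausible but confounded unless some match an inducing infection in viral RNA.

Fifth, if replication proves dispensable, I'll list transcripts that are higher in every inducing infection than in the polymerase-null one, and compare existing deletion mutants with their parents. Nonsense mutants won't do, as the RNA remains. If no candidate is needed and swelling follows total viral RNA, amount becomes my working hypothesis.

That would only be a correlation, which I should check in independent infections. Redundant products or a route peculiar to the mutant would remain possible, and replication might still contribute normally.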